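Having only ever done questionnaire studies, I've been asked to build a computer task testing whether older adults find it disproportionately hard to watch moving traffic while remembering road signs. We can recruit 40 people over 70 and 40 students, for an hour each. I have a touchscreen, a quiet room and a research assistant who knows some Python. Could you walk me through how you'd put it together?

I'd build a combined tracking and memory task, using PsychoPy. Show a few road signs for three seconds alongside eight identical cars, three highlighted. The highlights vanish, the signs go blank, and the cars move for six seconds and stop. Mark one car and show one sign together, then ask whether the car was a target or whether the sign was in the set, using large, untimed yes/no buttons. Start and end the tasks together, because tracking placed inside a memory delay can get priority and look unaffected while memory takes the cost.

Compare tracking alone, memory alone and both together, keeping displays and timing identical. In combined trials, ask just one of the questions, unpredictably, so answering doesn't disrupt memory.

Allow ten minutes for consent, acuity and a brief cognitive screen, five for practice, and fifteen to adjust car speed and sign number until each person scores about 80% on each task alone. This matters most, because otherwise older adults could show larger costs simply from finding each task harder. That leaves time for about 100 trials and breaks: 25 per single task and 50 combined, in counterbalanced blocks.

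Average each person's proportional drop across both tasks and compare groups, checking each task separately too. Forty per group will detect only moderate to large differences (d of about 0.65). Driving videos would be more realistic, but harder to equate.

Pilot with five older adults first, checking that three seconds lets them take in both signs and cars. If adjustment proves too slow, fix the signs at four and adjust only speed.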